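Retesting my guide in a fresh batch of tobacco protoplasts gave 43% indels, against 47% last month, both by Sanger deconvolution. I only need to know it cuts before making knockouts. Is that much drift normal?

Yes, that's normal. Four percentage points is well within the variation from protoplast batches, transfection and Sanger deconvolution itself. Your guide has cut well twice, so go ahead with the knockouts. If this is Nicotiana tabacum, check that it matches both homoeologues and genotype each separately in the regenerants, since you'll usually need both disrupted.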